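What does a clean control really prove? Take dye removal by biochar, judged from the color left in solution. Strongly oxidized biochar sheds material that shifts the dye's absorption band, probably by binding it. At the usual wavelength, some remaining dye then probably goes uncounted.

Or take USER II, an enzyme mix that opens hairpin adapters for DNA sequencing. It cuts free adapter well, but cuts little product in a finished ligation, probably because of some unidentified carryover. Both controls omit the company that the real sample keeps.

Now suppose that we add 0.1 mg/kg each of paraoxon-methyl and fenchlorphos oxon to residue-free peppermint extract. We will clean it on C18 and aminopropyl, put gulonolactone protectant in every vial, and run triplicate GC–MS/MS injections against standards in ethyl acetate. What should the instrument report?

Again the reference lacks something. Peppermint constituents take the place of the biochar fragments and ligation leftovers, so we should suspect an undercount, the kind that lets contaminated lots pass.

You may object that matrix shields active sites and makes oxons read high. Often it does. But these two can read about half in a ginseng, ginger and Japanese pepper extract, with gulonolactone in the standards too. The protectant, while improving other analytes, may combine with matrix to suppress them.

To find out for peppermint, compare post-cleanup spikes with solvent standards, with and without protectant. Where they read low, try protectant-free injection or matrix-matched standards, and require 70–120% recovery of a fresh spike at the limit.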